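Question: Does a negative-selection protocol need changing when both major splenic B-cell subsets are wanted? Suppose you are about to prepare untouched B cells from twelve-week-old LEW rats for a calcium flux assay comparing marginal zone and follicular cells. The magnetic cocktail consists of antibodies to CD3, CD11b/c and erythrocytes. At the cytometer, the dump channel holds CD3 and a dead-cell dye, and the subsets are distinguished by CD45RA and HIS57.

No change is needed. The concern with LEW spleen arises when anti-CD4 is used to remove or gate out unwanted cells. Most marginal zone B cells of this strain are CD4-positive, so a CD4 dump discards many of them, and CD4 beads would be expected to take them as well.

Here, T cells are removed through CD3 at both stages, and neither mixture contains anti-CD4. The CD4 on the B cells therefore plays no part in the separation. Run the isolation as written and go on to the calcium measurements.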